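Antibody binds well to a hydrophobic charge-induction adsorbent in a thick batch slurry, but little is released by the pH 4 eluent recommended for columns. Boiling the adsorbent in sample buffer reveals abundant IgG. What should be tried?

Most likely the column eluent is too weak for so much adsorbent, so try stronger acetate and a thinner slurry. A column is continually flushed with fresh eluent, whereas a thick slurry holds a lot of neutral wash buffer, and the ligand and bound protein also take up protons. Release depends on protonating the ligand (pKa about 4.8 for MEP), so drifting up to pH 5 or above can leave most of the IgG bound. Crowded adsorbent also favours rebinding. Mix in the eluent, separate the adsorbent and measure the supernatant's pH.

If it is high, give the adsorbent a final wash in dilute, salt-free buffer, such as 5 mM phosphate at pH 7, and drain it well, checking that wash for lost IgG. If the volume must stay small, titrate the stirred slurry to pH 4 with dilute acetic acid.

Whatever the reading, compare 0.05, 0.1, 0.25 and 0.5 M sodium acetate at pH 4 on small portions at your working slurry concentration. Concentrated MEP particles can need about 0.5 M, though this doesn't hold for every adsorbent and antibody. Stronger buffer also releases more contaminants, such as albumin, so compare the eluates and boiled adsorbent on a gel and choose the weakest that gives enough IgG. Elute with at least five to ten settled bed volumes (about 20 mg/mL for magnetic particles), mixing for ten minutes, and repeat two or three times.

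If that fails, omit NaCl and wash out any salt used for binding, since high salt can strengthen hydrophobic binding. Otherwise, this antibody may simply bind tightly. Try small portions at pH 3.5 and 3.0, using 50 mM glycine HCl for the latter. Neutralise all eluates immediately with 1 M Tris at pH 8.5, working out the amount on blank eluent first.

If even pH 3 fails, the IgG may have aggregated on the surface, since boiling in SDS releases denatured antibody too. Try 0.5 M arginine at pH 4 or 20 to 30% propylene glycol in the eluent, and next time load less and shorten the contact time. Check antigen binding after any harsher elution, and fall back on protein A or G if recovery stays poor.

Keep the unboiled adsorbent wet and cold in neutral buffer while you test, because its antibody is probably still recoverable.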